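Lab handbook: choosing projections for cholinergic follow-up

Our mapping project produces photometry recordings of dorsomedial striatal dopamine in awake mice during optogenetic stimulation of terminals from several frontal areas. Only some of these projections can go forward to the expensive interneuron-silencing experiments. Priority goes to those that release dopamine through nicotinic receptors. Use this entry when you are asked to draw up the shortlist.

1. **Never reject a projection because it resists injected mecamylamine.** Even 10 mg/kg can spare optogenetically evoked dopamine while suppressing visual responses, so a sensory control cannot justify rejection.
2. **Implant optofluid cannulas.** Their combined fiber and drug channel puts the antagonist where you stimulate and record. Budget for new mice if infusion access cannot be added.
3. **Record a baseline, infuse, and record again.** Deliver fresh, filtered mecamylamine, 2 µg/µL in sterile saline, at 0.06 µL/min for about 10 minutes. This can remove over half of a response that resists injection.
4. **Repeat with saline on a counterbalanced day.** Fluid delivery and rundown can also shrink peaks.
5. **Calculate 100 × post-infusion peak / baseline peak.** Use peaks within two seconds of stimulation on a shared scale, because separate normalization distorts the ratio.
6. **Check that evoked acetylcholine survives.** Concentrated mecamylamine can also block NMDA receptors.
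7. **Shortlist projections that lose more with drug than with saline.** Mark the others as unresolved, because these settings have little validation and block may be incomplete.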